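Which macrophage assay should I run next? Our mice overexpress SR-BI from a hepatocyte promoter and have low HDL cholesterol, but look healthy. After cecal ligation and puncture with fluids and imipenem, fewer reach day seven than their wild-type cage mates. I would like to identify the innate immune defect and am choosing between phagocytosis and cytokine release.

Low HDL with extra hepatic SR-BI stands out, because HDL supplies mouse adrenals with cholesterol. Their stores may be almost gone before surgery, even without local transgene expression, and the resulting weak corticosterone response can resemble an immune defect.

Plasma HDL cannot settle this, so check adrenal Oil Red O staining and septic corticosterone against wild-type. Before either macrophage assay, repeat survival with vehicle and methylprednisolone-plus-fludrocortisone arms in both genotypes. Rescue means that treated transgenics outlive vehicle-treated transgenics. A vanished genotype gap is insufficient, because steroids can worsen wild-type survival.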